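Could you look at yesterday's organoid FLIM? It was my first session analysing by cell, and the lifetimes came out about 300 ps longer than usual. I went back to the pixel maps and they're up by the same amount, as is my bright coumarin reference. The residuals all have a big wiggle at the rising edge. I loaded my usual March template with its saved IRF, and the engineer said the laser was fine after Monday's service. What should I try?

Try a fresh IRF first, because the March one almost certainly no longer matches. A service can shift the pulse timing relative to the sync while leaving the laser perfectly healthy. That would explain the rising-edge wiggle, and the same error in the pixel maps and bright coumarin clears both your cell analysis and the organoids.

Record the IRF with yesterday's settings, using second harmonic from urea crystals for two-photon excitation, or dilute Ludox or iodide-quenched fluorescein for one-photon. Overlay it on the March trace to look for a change in position or width, then refit the coumarin. If it returns to its usual value with flat residuals, refit the organoids. Provided nothing has changed since yesterday, you shouldn't need to reimage.

If you can't get on the microscope, free the IRF shift while fitting yesterday's coumarin, then fix that shift for the organoids. If the wiggle remains, the shape has probably changed too, so use the coumarin and its known lifetime for reference reconvolution. Should even a fresh IRF fail, check that the template's fit window still covers the rise, then ask the engineer about sync level and discriminator settings.

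Save a new dated template, and recheck anything else acquired since Monday, including other people's data.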